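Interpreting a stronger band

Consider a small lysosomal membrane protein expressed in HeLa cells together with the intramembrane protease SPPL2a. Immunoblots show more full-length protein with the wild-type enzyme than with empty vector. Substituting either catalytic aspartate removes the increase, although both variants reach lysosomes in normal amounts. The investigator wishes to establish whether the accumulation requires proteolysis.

Add a mutant that stops cleavage while keeping both aspartates, such as a PAL-motif mutant. The aspartates may also bind and protect an uncleaved partner, so both existing variants can falsely implicate proteolysis. Verify normal expression, normal localization and inactivity against a known substrate, then compare target levels and co-immunoprecipitation across all constructs. If the increase persists, cleavage is dispensable. If all inactive mutants lose the increase but still bind, proteolysis is favored. Losing both settles nothing. The precedent is a single protein pair, so binding must be checked each time.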